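Subtracting urine from fluid drunk is supposed to tell a physiologist how much water an athlete has retained. With concentrated milk drinks, however, unabsorbed carbohydrate can hold water in the gut until it leaves in stool. The formula scores this as retained, and flatters the drink.

A microbiologist may similarly convert the nitrite made by a mixed culture into benzene consumed. After heavy dilution, the culture can make nitrite while its benzene sits untouched, probably by using additives in the medium. Each calculation assigns a whole quantity to one process when a second also supplies it.

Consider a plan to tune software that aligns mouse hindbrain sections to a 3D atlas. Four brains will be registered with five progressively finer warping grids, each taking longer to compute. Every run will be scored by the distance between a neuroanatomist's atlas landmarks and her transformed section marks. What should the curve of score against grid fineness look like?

The score stands where retention and nitrite stood, and the second supplier is the neuroanatomist. Whenever she selects the wrong point or section, she adds distance that perfect alignment would leave in place. Expect the curve to flatten above zero, possibly while registration is still improving. The analogies cannot give the height of that floor. Limited hindbrain evidence suggests that it can be around 200 µm, several times the algorithm's error. Reading it as the software's limit could mean rejecting a better grid, and averaging repeated marks would preserve her consistent mistakes.

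Add a stack whose correct alignment is known. Reslice the atlas at a typical angle and spacing, and vary its contrast. Start with rotations up to 2.5° and shifts up to 10 pixels, add warps from real registrations, and keep all transforms. Have her mark about 20 landmarks blind, and run every grid on the stack. Plot annotator, algorithm and combined errors as three separate curves, noting that simulation flatters the algorithm.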